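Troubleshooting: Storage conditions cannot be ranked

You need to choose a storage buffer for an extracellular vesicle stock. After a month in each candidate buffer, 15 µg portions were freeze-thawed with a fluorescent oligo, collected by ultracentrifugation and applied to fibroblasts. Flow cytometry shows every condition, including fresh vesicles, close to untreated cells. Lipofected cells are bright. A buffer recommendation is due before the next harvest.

Likely cause: The collection step may have discarded the signal. A single ultracentrifugation after loading can strip a prep this small of almost all its vesicle-associated oligo, so these readings cannot tell you which buffer preserves activity.

Remedy: Repeat the assay without that step.

1. Load each portion with 1 nmol of oligo in 20 µL of cell-compatible liquid.
2. Put the complete reaction on cells in a final 250 µL.
3. For every buffer, prepare a vesicle-free well with matching composition and 4 µM oligo. Match what you put in, since most probably never loads.
4. Wash the cells at 4 hours and measure fluorescence.
5. Subtract each matched control, then compare stored with fresh vesicles. If all differences remain slight, try doses up to 50 µg before choosing.

Confirmation: Support for this cause is limited, so capture loaded vesicles on latex beads before and after spinning. Oligo alone should leave the beads dark. A fall in both oligo and vesicle marker staining points to lost vesicles, although bead positivity does not track recovery linearly.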